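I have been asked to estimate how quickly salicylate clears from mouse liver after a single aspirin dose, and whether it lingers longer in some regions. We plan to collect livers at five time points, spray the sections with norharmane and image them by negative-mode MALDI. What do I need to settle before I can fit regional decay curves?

The late time points will be my weakest. If they sink into background, I lose the tail of each curve, so sensitivity comes first.

Peracetic acid in the matrix helps with exactly this measurement. At 5 mM it lifts the signal of salicylate spotted on mouse liver about 1.5- to 3-fold, and it also raises signal in liver from aspirin-dosed mice. The concentration is what I must get right, because 1 mM barely helps and by 10 mM the advantage has vanished. My habitual screen of 1, 10 and 100 mM would persuade me to discard something useful.

I will make fresh norharmane at 10 mg/mL in 70% acetonitrile with 0.1% trifluoroacetic acid, with and without 5 mM peracetic acid. Both get 20 passes at 70 °C, 0.1 mL/min and 1000 mm/min, with tracks 2 mm apart.

Before touching the time course, I will dry equal droplets of 1 mM salicylate on adjacent sections of undosed liver and do three independent sprays of each recipe. Then I will compare raw intensity at m/z 137.02. The repeats tell me whether a difference exceeds ordinary variation between sprays. I will also check that the coating is uniform enough for my pixels, although signal decides the recipe.

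If 5 mM shows no clear advantage, I will check the strength of the peracetic acid stock first, and then try 2, 3.5 and 7 mM beside the plain control. Nobody knows precisely where the best concentration lies, so the steps need to stay small. If they all fail, I will use plain matrix.

If 5 mM wins, I must hold it steady, since a drifting concentration could change sensitivity between time points and bend the curves. In that case I will spray the entire time course with fresh, carefully measured 5 mM matrix, mixing early and late samples within each batch.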